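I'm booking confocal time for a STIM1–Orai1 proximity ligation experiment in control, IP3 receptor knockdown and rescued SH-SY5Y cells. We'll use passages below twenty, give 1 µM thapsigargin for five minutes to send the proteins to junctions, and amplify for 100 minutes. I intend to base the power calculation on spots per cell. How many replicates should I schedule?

Before calculating that, notice that your outcome counts objects while your stimulus herds their components into small spaces. Units that a method can't distinguish get recorded once, however many there are. In DNA assembly, for instance, two identical vector copies in one clone collapse into a single copy, and more of the same short reads won't separate them.

Your new protein pairs may similarly disappear into existing spots. That explanation is untested, but in these cells spots can enlarge while their number holds steady. Extra replicates would then only make you more confident of a misleading null. Other labs do get rising counts, so you need to see which happens for you.

Book a pilot first, with stimulated and unstimulated control cells on independent days. Keep amplification identical, use one threshold per experiment, and turn watershed splitting off. Export count, mean spot area and integrated intensity per cell. Fix the measure that separates the groups most reliably as your primary outcome, and calculate replicates from its effect size and its variation between experiments.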